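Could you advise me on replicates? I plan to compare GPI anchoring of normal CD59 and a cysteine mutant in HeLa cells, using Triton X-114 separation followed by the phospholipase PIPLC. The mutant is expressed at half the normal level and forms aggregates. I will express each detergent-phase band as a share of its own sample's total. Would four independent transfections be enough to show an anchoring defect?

The unequal expression might draw objections, but comparing each band with its own total takes care of that.

Before counting replicates, notice that your groups differ in how accessible the measured site may be. A hidden site gives a low reading every time, so repetition only makes the error more convincing. Routine fixation does something similar to nitric oxide synthase in brain sections, probably masking it from antibodies, and too few neurons score positive.

Your mutant's aggregates could keep its lipid from the detergent, giving four consistent demonstrations of a nonexistent defect. Aggregated GPI proteins can stay substantially aqueous, probably for that reason, so pilot native and denatured aliquots of both proteins first.

Denature in 3 M guanidine hydrochloride for 45 minutes before the first separation. If the mutant then moves into the detergent, use that preparation for every replicate, and treat it as a test for an anchor, since it is not validated for percentages.

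Allow for removing the guanidine too, as PIPLC will not work after simple dilution to about 0.5 M. Separate at that concentration, take off all the aqueous phase, and add 550 µL of 0.1% Triton X-114 to the remaining 50 µL. Then give each replicate paired 2.5-hour incubations, with and without 8 U of enzyme.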